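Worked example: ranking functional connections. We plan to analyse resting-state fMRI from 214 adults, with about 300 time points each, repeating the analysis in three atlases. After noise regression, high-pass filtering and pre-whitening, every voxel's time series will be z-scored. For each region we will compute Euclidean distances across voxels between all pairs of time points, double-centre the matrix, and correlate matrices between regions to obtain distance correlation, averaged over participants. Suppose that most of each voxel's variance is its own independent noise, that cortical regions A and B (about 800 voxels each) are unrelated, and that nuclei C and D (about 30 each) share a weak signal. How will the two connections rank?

I am comparing an 800-voxel pair with a 30-voxel pair, so I first need to know whether unrelated regions score the same at both sizes. Z-scoring equalises voxel variances, but leaves the number of dimensions untouched.

With p noisy voxels, distances between different time points cluster around the square root of 2p, while every self-distance is zero. Double-centring turns those zeros into a large negative diagonal, which both regions share whatever their activity. The off-diagonal entries fluctuate with a variance of only about one half.

How much does that diagonal matter? For n time points, it contributes roughly 2pn to the sum of squares, against n²/2 from everything else. The matrix correlation for unrelated regions is therefore roughly 2p/(2p + n/2). With 300 time points, I get about 0.91 for 800 voxels and 0.29 for 30, or about 0.96 and 0.53 after taking the conventional square root.

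C and D would need a strong shared signal to close that gap, and theirs is weak. Spatially correlated noise would lower the effective voxel counts, but here the noise is mostly independent. Averaging 214 participants preserves the bias, and each atlas will reproduce it wherever sizes differ.

I therefore expect the unrelated A–B pair to rank well above the connected C–D pair, at roughly 0.95 against 0.55 to 0.6. I would use U-centring, which excludes the diagonal, average the signed bias-corrected statistic, and check it against time-shifted data. A–B should then fall to about zero, with C–D slightly above it.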